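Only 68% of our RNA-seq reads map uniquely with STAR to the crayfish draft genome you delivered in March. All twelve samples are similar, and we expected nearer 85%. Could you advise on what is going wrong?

My best bet is the draft reference, since all twelve samples behave alike and crayfish genomes are very repetitive, although rRNA carryover could look the same. STAR's Log.final.out will narrow it down: mostly multimapping reads point to the first two causes below, while "unmapped: too short" points to the last three.

1. Both haplotypes may be present in the assembly. Look for reads mapping twice or a few times, duplicated BUSCOs and contigs at half the genomic depth or less with few heterozygous SNPs. The usual fix is to purge the redundant contigs and rebuild the index. A badly fragmented short-read draft of a heterozygous animal can be redundant even with few duplicated BUSCOs and can also lack real sequence, in which case we would reassemble with other settings.
2. The libraries may contain substantial rRNA. Run SortMeRNA on a million reads. If it explains the gap, exclude those reads and use poly(A) selection or crayfish-matched depletion next time.
3. Genes may be missing or split across contigs. On a subset, lower --outFilterScoreMinOverLread and --outFilterMatchNminOverLread from 0.66 to 0.3 as a diagnostic. New alignments clustering near contig ends suggest fragmentation. Make sure the index includes the small scaffolds and mitochondrial genome, then rerun at the default thresholds with the annotation and --twopassMode Basic.
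4. Adapters or poly(A) tails may be preventing full alignment. Check insert sizes and adapter content with fastp, then trim and remap.
5. The reads may come from symbionts or a divergent crayfish population. Save them with --outReadsUnmapped Fastx and BLAST a few hundred. Foreign reads can be discarded, whereas a mismatch rate well above 1% suggests divergence and justifies modestly relaxing the filters.

For differential expression, a consistent 68% is often usable, particularly with around 20 million assigned reads per sample. If the reference is losing genes you need, assemble a transcriptome from all twelve samples with Trinity and quantify with Salmon, which also handles ambiguous reads.

The quickest next step is to send us one Log.final.out, your STAR command and the library preparation method, so that we can tell whether the assembly needs revising.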